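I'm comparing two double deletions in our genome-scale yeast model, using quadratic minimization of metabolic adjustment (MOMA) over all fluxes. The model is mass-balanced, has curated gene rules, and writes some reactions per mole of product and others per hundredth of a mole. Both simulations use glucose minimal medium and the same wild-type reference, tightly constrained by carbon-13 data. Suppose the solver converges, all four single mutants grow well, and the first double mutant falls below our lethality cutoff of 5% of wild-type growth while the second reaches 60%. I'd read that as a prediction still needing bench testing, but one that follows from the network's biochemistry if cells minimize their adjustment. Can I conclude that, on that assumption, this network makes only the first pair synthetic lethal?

The claim is that the contrast follows from the network's biochemistry plus minimal adjustment. If so, the first pair should be lethal and the second viable in any chemically equivalent description of that network. The issue is whether 60% growth in one mutant and under 5% in the other could instead come from something incidental.

Several candidates are well covered. Mass balance and curated gene rules address impossible routes and misassigned deletions. The shared, tightly constrained reference limits the arbitrariness of the starting fluxes, and healthy single mutants establish that any lethality belongs to the pair. Quadratic MOMA over all fluxes is strictly convex, so a converged solution is unique for the objective as written.

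That objective, however, sums squared numerical flux changes, and the reactions are written on different scales. Rewriting a reaction per hundredth of a mole makes its flux value 100 times larger for the same chemical conversion, so the same physical adjustment costs 10,000 times more. Mass balance, feasible chemistry and agreement with the carbon-13 data are all unchanged, but the solver now strongly protects that reaction at the expense of others, including growth.

This could produce the proposed result. If the first mutant's bypass uses heavily weighted reactions, the nearest solution may sacrifice growth even though a good bypass exists. Conversely, heavy weights on growth-coupled reactions could hold the second mutant's growth up. Using one model for both does not cancel the distortion, because the deletions require different rerouting, and even the gap between 5% and 60% is no assurance against weights differing by four orders of magnitude.

The first pair might truly be unable to grow, but a low MOMA value does not show that. The second result shows that growth is feasible, though not that a consistently weighted adjustment would select it. The calls may survive, but at present they depend on an untested bookkeeping choice, so the conclusion is not yet supported.

I recommend putting all fluxes on a common, stated molar basis, converting the bounds and reference accordingly, and rerunning the four single and two double mutants. If only the first pair is still synthetic lethal, report that as a MOMA prediction under that explicit distance measure.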